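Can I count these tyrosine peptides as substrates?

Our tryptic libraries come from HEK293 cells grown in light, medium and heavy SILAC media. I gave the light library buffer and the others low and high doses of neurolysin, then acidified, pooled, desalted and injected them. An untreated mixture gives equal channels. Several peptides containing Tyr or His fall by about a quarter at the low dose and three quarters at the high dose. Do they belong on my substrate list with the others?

Yes, they do. Those residues are a concern when reactions are labeled separately with TMAB-NHS reagents. Impurities in those preparations can iodinate Tyr and His or cyanylate Cys, depleting the unmodified peptide unevenly between channels. In that setting, you would exclude all peptides containing them by default.

Your labels were incorporated while the cells grew, and the samples went from incubation to pooling without meeting a tagging reagent. That source of loss is absent, so discarding these peptides would only waste information about the enzyme.

Proceed with the ordinary analysis. Confirm each identification from its charge and fragment ions, then calculate 1 − medium/light for the low dose and 1 − heavy/light for the high dose. Useful working cutoffs at the high dose are 60% or more for good substrates and 20–60% for weak ones, as long as loss grows with dose. Examine any rising peaks separately as possible products, and replicate as you normally would.

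At about 25% and then 75% cleavage, your peptides qualify as good substrates.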